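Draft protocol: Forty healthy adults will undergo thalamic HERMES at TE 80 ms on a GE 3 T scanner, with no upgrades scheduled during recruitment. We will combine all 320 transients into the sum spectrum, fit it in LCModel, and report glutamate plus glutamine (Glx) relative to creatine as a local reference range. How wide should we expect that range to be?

Comments: Hardware changes often trouble reference ranges, but none is planned here.

More relevant is that an attenuated signal will be estimated with all its overlapping neighbours still present. Such fits can be unstable, probably because small changes in peak shape shift signal between components. For long-TE thalamic Glx, this would widen the range, and you might mistake measurement noise for normal biology.

With Siemens data and Osprey, the sum's coefficient of variation (CV) can reach 43–70%, against 28–42% for the GABA difference spectrum and 15–26% for short-TE PRESS. Sum Glx can also vary with linewidth, and neither HERMES estimate reliably preserves PRESS rankings, which rescaling cannot fix. Results elsewhere are mixed, and your scanner and software could change the picture, so suspect a wide range and test for it.

1. Add short-TE PRESS in the same voxel, and base the reference range on it.
2. Fit sum and difference Glx separately, and never pool them.
3. Calculate each measure's CV and linewidth correlation, treating extra spread in the same people as likely noise.
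4. Substitute a HERMES estimate only if its consistency intraclass correlation with PRESS exceeds about 0.75.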